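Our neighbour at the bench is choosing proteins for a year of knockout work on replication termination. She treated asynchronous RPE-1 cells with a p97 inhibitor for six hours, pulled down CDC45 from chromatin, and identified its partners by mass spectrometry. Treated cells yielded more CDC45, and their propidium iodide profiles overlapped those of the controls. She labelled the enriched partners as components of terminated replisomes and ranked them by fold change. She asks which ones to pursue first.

The shortlist depends on whether those replisomes had actually terminated, and the overlapping profiles cannot establish that. Blocking p97 seems to bring all phases close to a standstill, leaving about the same share of cells in each. Her pull-down could therefore contain many stalled forks, and she might spend the year studying their partners.

Before ordering guides, she should find out whether cells progress at her dose. She can give sister dishes 10 µM EdU for 25 minutes, wash, and only then add drug or vehicle. Samples are needed immediately, at three and six hours, and once controls have finished S phase. For labelled cells that have not divided, she should subtract the G1 peak from their mean DNA signal and divide by the distance between the G1 and G2 peaks. In controls, this value should rise from around 0.5 towards 1.

If treated cells keep up, and a separate final EdU pulse shows normal synthesis, her annotation is reasonable. If they fall behind, the list may mix both kinds of replisome, even after sorting for equal DNA content. She should then favour candidates that also accumulate after LRR1 or UBXN7 depletion, having checked that EdU incorporation stays normal there.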